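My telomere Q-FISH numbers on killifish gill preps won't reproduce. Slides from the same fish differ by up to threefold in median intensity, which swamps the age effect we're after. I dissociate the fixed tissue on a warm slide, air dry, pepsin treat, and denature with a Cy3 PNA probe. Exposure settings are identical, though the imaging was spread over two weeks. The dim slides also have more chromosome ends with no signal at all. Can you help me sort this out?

I'd suspect uneven probe access first, caused by differences in residual cytoplasm. Dissociating tissue on a warm slide gives every preparation its own thickness, acid exposure and drying rate. The missing ends fit poor hybridization, although any loss of brightness pushes short telomeres below detection.

Make one suspension per fish instead. Dissociate in 50% acetic acid for a timed minute or two, wash into fresh 3:1 methanol/acetic acid, drop all slides together, and age them overnight. Try 1 mg/ml pepsin in 10 mM HCl at 37°C for 2, 5 and 10 minutes, with brief formaldehyde fixation before and after. Choose the shortest time that clears the cytoplasm.

Next comes inconsistent denaturation. Use three minutes at 80°C on a block whose surface temperature you've checked, one batch of probe in 70% formamide, and two hours of hybridization. Third is fading or lamp drift, since identical exposures don't guarantee identical light. Store slides cold and dark, image within two days, and measure fluorescent beads every session.

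Your existing data may separate these. Plot intensity against imaging date and staining batch, then image fresh fields from a bright and a dim slide in one sitting. If they now match, suspect drift or storage. If not, cytoplasmic haze suggests underdigestion, while ghostly chromosomes suggest too much acid, pepsin or heat.

Before returning to the age comparison, aim for replicate slides within about 15%. Mix ages within every run and include a reference cell pellet, ideally on each slide. I wouldn't rescale the dim slides, because the missing ends bias their medians. If variation persists, use terminal restriction fragment blots.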